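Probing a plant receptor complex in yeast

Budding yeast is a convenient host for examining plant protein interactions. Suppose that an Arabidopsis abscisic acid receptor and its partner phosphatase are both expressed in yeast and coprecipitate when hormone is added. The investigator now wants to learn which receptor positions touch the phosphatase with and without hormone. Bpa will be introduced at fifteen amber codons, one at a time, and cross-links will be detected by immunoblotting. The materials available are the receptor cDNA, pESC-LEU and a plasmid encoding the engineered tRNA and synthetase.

Cloning straight into the stock vector risks weak cross-links and missed contacts. Its LEU2 fragment includes the gene for tRNA3-Leu, which is reported to reduce Bpa incorporation greatly. The mechanism is unknown, although extra leucine tRNA might misread amber codons or hinder the engineered tRNA. Correct the backbone first, so that the work is done once for all fifteen mutants.

Find the tRNA gene in the sequence itself, since it may be unannotated. It begins 463 nucleotides before the LEU2 start codon. Verify that HpaI and SfoI cut there and nowhere else, digest with both, purify the large fragment and ligate its blunt ends. If the sites are unsuitable, remove the gene by inverse PCR while preserving the LEU2 promoter. Sequence across the join and confirm that transformants grow without leucine. Inspect any other LEU2 vector for the same gene.

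Next, replace the galactose promoters with the receptor cassette. A yeast gene would keep its own promoter, but a plant cDNA needs one that works in yeast. Add a C-terminal triple FLAG tag followed by a non-amber stop codon. Introduce one amber codon per construct, retaining the parent as a control.

Try a few constructs before completing the set. Compare full-length receptor from cultures with and without Bpa, beginning at 0.5 mM. Substantial signal without Bpa indicates readthrough, so receptor activity alone does not prove incorporation. Include a known contact position in hormone-treated cells, and deliver about 54 kJ per square meter of 365 nm light over 15 minutes on ice. Interpret negative sites only after this control gives a shifted band requiring both Bpa and light. Even then, remember that Bpa reaches only about 3 angstroms.

Support for the interference is qualitative and comes from one multicopy vector. Its size can be measured by expressing the same amber receptor from both backbones.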